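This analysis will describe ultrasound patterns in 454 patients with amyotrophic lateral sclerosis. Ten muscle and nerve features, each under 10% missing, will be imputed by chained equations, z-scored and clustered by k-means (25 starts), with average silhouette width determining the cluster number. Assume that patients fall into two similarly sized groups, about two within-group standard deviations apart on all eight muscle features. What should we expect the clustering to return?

I'll start with the patient on the couch. Muscle wasting develops over months, so waiting and repositioning will hardly change the state being measured. A weak or uncomfortable patient might be unable to finish, though, making missing values more common in the more affected group. Could imputation blur the division? With under 10% missing per feature and eight features carrying the distinction, most patients retain ample information to place them. I'd expect only a few borderline assignments to change.

Next I wonder whether a slightly different set of patients would divide differently. That happens when groups are small or several partitions fit about equally well. Here I have roughly 227 patients per group, and a gap of two standard deviations on each of eight features gives a separation of about 5.7 if those features are independent within groups. Each group's mean on each feature is uncertain by only about 0.07 standard deviations. Resampling would barely move the boundary, and 25 starts should readily find it.

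Still, one patient's muscles share a body size and a disease history, so I shouldn't count them as fully independent. With an illustrative within-group correlation of 0.5, the effective separation falls to about 2.7, and misassignment rises from well under 1% to roughly 9%. That softens the boundary, but the dominant direction of variation still runs between the groups. The two nerve features add too little noise to displace it, and a third cluster would merely cut a coherent group apart, generally lowering the silhouette width.

I therefore expect the silhouette criterion to choose two clusters, with k-means returning similarly sized groups that closely match the real ones, one higher and one lower on each muscle feature. Roughly 90% to nearly all patients should be correctly assigned, depending on correlation. An average silhouette of only about 0.3 to 0.45 would be entirely consistent with that successful recovery.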